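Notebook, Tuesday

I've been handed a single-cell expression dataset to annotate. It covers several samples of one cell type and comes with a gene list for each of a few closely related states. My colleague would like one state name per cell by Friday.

My reflex is to pick the top `score_genes` result. But its coarse bins give strongly expressed markers unsuitable controls, so one list could get a head start everywhere. I need Adjusted Neighborhood Scoring from the outset.

I'll rank genes by average log-normalized expression across all samples together, skipping markers in the first 50. With a list's own genes removed, I'll find each marker the 100-gene stretch closest to it in mean. Per cell, I'll average the marker-minus-stretch-mean differences. Once I've checked that every list centers near zero, I'll pick winners.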